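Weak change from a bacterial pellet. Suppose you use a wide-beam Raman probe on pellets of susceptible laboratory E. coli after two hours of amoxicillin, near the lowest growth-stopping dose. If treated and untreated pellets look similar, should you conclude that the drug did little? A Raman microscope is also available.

The wide beam averages many cells. Measured individually, this strain's cells shift in opposite directions under amoxicillin, or stay unchanged, so a pellet could conceal their response.

Use the microscope on about 50 treated and 50 same-day untreated cells, and plot their first two principal components. If treated cells flank the controls, try training a radial-kernel support vector machine on untreated and inhibited cells, then letting eleven new treated cells vote. Since voting isn't proven superior, compare it with averaging on fresh days, including resistant strains, and use the more accurate.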